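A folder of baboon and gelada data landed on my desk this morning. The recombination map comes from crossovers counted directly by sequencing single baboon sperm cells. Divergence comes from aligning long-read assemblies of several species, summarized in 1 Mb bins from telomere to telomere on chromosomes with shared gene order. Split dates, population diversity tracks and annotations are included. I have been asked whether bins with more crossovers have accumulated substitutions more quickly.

My first thought was to run one correlation across all bins. But counting crossovers directly does not change where they happen, and these assemblies cover the ends thoroughly. If those ends also substitute faster, perhaps through GC-biased gene conversion, they could make the overall trend positive while the interior runs the opposite way.

I will start by plotting divergence along each chromosome in order of split age. Ends that curl up more with age would justify trimming, whereas fast patches elsewhere would not. I also need the baboon map to be a fair guide to the other species at this scale.

Then comes the decisive calculation. For each pair, I will take the covariance of divergence and crossover rate across everything, and again across only the central half. I will slide the boundaries around the start of the curl, since I should not trust a sign that depends on one cutoff.

Next I will put both covariances on a graph against split time. Each is roughly an ancestral diversity term plus 2T·Cov(k, r), with T the split time, k the substitution rate and r the crossover rate. Halving the slope gives me the quantity I want. A correlation would divide it by a spread that itself grows with time.

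Could large ancestral populations be responsible? I will doubt that if the change greatly exceeds today's diversity–crossover covariances. I will also rerun everything with exon density, where constraint should drive the covariance downward, and see whether exons or GC content absorb the crossover effect. For error bars, every pair gets the same resampled blocks, since all the gelada–baboon pairs largely repeat one comparison.

My write-up will keep the full and central estimates apart. If the central covariance is negative and keeps falling, I will say that interior bins with more crossovers substitute more slowly, as stronger purging of harmful mutations would predict. I cannot exclude mutation rate differences or leftover gene conversion. Other groups do not consistently find this pattern, so I must test it on each chromosome.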